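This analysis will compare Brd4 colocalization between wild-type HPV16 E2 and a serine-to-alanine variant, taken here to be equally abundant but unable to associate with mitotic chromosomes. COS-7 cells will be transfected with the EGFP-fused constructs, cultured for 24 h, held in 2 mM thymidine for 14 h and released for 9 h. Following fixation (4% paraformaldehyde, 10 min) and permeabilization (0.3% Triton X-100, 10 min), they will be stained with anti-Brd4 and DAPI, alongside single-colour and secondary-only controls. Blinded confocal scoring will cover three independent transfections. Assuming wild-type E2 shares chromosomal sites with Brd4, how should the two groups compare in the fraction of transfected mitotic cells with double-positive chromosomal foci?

A cell will count as positive only if EGFP and Brd4 coincide in foci on DAPI-stained mitotic chromosomes. This requires E2 to be on the chromosomes, so the variant should fail the criterion wherever Brd4 sits. Equal abundance excludes weaker expression as the explanation, and the staining controls will set thresholds for bleed-through and background.

Could EGFP itself relocate Brd4? It has no known affinity for Brd4 or chromatin, and both constructs carry it at similar levels. To create or erase the contrast, it would have to put the variant on chromosomes or separate wild-type E2 from Brd4, neither of which fits the stated premises. The tag therefore does not affect the reading. Synchronization changes how many mitotic cells are available, but scoring only transfected mitotic cells accounts for that.

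Wild-type E2 should give a clearly higher fraction of cells with double-positive chromosomal foci in each transfection. The variant should score near background, with diffuse EGFP around the chromosomes, reflecting lost chromosomal colocalization without necessarily implying lost Brd4 binding.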